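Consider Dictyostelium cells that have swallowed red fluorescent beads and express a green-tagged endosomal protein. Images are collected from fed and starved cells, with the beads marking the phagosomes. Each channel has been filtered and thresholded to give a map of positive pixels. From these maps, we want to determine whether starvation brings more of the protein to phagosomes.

A vesicle and a phagosome occupy different spaces, so a vesicle's arrival may add no shared pixels. Intensity inside the mask, I, stays constant while intensity in a surrounding ring, B, rises. Thus overlap can stay flat and I/B can fall during recruitment. Offset peaks in line profiles, checked for each condition, reveal this geometry.

We then need to count shared neighborhoods. Take a sliding window containing m bead pixels, p protein pixels and u pixels in their union. The factor min(m/p, p/m) measures balanced presence, approaching zero when either signal dominates. The factor (m + p)/(2u) equals 0.5 for disjoint masks, where u = m + p, and 1 for identical masks. Their product therefore gives equal, separate neighbors 0.5, where overlap gives nothing.

Average this product across windows containing both signals, and compare independent experiments. Because the window defines nearness, fix its size on pilot controls. Because areas enter the formula, vary thresholds and count omitted windows.

Experimental validation is sparse, so cross-check vesicle-to-phagosome distances against random positions in the same region. Proximity cannot establish fusion.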